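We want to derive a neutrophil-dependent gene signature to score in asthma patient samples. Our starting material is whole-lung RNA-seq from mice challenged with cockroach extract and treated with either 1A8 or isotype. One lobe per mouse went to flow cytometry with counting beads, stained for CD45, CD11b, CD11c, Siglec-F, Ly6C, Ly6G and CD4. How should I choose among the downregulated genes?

Reopen the flow files before ranking anything. Allergic lung eosinophils can express Ly6G and be removed by 1A8, in which case your signature might track eosinophilia in patients under a neutrophil label.

Gate eosinophils as Siglec-F-positive, CD11b-positive, CD11c-low events with high side scatter. Find neutrophils among the remaining CD11b-positive cells by intermediate Ly6C and scatter. Ignore Ly6G for both, since treatment blocks its staining and excluding positive cells would hide the susceptible eosinophils. From bead-derived totals, calculate 100 × (1 − treated count / isotype count) for both populations and CD4 T cells. Eosinophil Ly6G is not well charted across models, so also examine it in your isotype mice with a fluorescence-minus-one control.

With eosinophils intact, proceed to gene selection. With eosinophils reduced, first sequence lungs from an anti-CCR3 arm and its own isotype, confirming intact neutrophils and at least equal eosinophil removal. Favor genes lowered by 1A8 and unaffected by anti-CCR3. Genes lowered by both remain unassigned unless 1A8 also lowers them in mice without eosinophils. Until then, call the list anti-Ly6G-responsive.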